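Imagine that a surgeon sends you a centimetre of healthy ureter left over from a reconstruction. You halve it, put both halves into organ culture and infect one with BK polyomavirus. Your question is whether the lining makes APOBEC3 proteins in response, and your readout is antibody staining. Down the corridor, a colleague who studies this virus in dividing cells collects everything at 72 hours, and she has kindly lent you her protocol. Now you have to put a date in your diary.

The date you want is about three weeks away. Her cells are cycling, whereas your urothelium is differentiated and at rest, and events unfold much more slowly there.

Suppose you could look inside on day 14. You might see large T antigen and VP1 all along the lining, yet scarcely any APOBEC3. Look again on day 21. Infected nuclei contain inclusions, some are dissolving, and the epithelium is forcing those cells out through its surface. This is the stage at which APOBEC3 shows up. And which cells have it? Mostly the ones next door, which have no detectable viral protein. Late interferon signalling probably explains part of that.

So fix both halves then, cut at several levels, and label virus and APOBEC3 together. Keep three tallies, for infected, neighbouring and distant cells, and set each against the uninfected half.

Please remember that this schedule comes from limited descriptive evidence, and donor, dose or strain may shift it. Before you believe a blank slide, show me that cells were being extruded and that your positive control stained.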